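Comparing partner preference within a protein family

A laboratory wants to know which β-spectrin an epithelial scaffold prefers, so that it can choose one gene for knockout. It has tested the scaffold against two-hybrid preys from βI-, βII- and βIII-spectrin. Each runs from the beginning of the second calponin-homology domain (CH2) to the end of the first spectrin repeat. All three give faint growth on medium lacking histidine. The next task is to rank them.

Remake each prey so that it begins after the first helix of CH2, and only then attempt a ranking. In β-spectrins this helix can suppress binding even when CH1 has been removed. Cutting at domain boundaries protects folding, but here it also places the same potential inhibitor in every construct. Three faint signals may thus conceal a strong, selective interaction.

Begin the redesign by aligning the paralogues and marking their helices against a structure. Mouse βII-spectrin provides the reference, with residues 185–411 lacking the helix and 169–411 retaining it. Build both versions of each paralogue with equivalent ends. Preserve the rest of CH2, the linker and the first repeat, because a site may cross their junctions. The longer version reveals the helix's effect and accommodates partners that require a complete CH2. As a third construct, use the equivalent of 231–349 to localize binding, or the entire N-terminal region if CH1 might contribute.

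Next, plate equal numbers of cells across 0–200 mM 3-aminotriazole, which inhibits the HIS3 reporter enzyme. Include 1, 2, 5 and 10 mM to separate weak pairs, and run empty-vector controls. Record the highest concentration that permits growth, and check expression by immunoblotting. Compare paralogues only within the same construct design. The resulting order is not a set of affinities, and thresholds may differ between LexA and GAL4 systems.

Then establish specificity. An opened fold can be sticky, so uniform growth of all the shortened preys deserves caution. A signal that favours one paralogue and is lost with particular bait point mutations is more persuasive.

Finally, choose the knockout candidate from the specific interactors expressed in the epithelium. Relief of inhibition is known for only a few partners, so let the matched pairs show whether it occurs here. The knockout work must then test whether the interaction matters in cells.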